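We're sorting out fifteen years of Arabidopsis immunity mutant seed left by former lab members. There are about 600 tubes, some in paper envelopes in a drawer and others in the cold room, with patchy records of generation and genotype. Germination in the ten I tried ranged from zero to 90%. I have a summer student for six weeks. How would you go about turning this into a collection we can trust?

I'd rescue the irreplaceable lines first and reorder anything available from ABRC or NASC. Six weeks covers an inventory and initial genotyping, but fresh seed takes about three months, so name someone to finish.

1. In week one, give every tube a unique ID, photograph its label and record the claimed genotype, background, generation and location. Let cold tubes warm before opening, and email former members about mysteries.
2. Rank by value, choosing perhaps 50 to 100 unique or actively used lines. Keep duplicates separate.
3. By week two, plate about 50 sterilised seeds per priority line on half-strength MS, stratify for three days and score after a week. Use fewer from scarce stocks. Retry failures with 10 µM gibberellin.
4. Transplant about eight seedlings per line and genotype in weeks five and six. Check both wild-type and insertion bands for T-DNAs, sequence point mutations and CRISPR alleles, and confirm every locus in multiple mutants.
5. Bag verified plants and harvest individually, recording the parent ID. Autoimmune dwarfs often set seed better at 26 to 28°C.
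6. Store well-dried seed sealed with silica gel at 4°C, with a backup at −20°C.

Mark each stock as verified, unverified or dead, and check its immune phenotype before relying on it. Have the student sow the obvious treasures on day one.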